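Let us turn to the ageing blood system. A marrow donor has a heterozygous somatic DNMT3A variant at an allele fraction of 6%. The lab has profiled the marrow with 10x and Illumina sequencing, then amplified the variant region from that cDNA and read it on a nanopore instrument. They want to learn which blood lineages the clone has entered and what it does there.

Notice that this cDNA was sequenced twice, so the short reads can vouch for individual molecules. That matters because a valid barcode and a good consensus can still yield mutants far beyond the expected 6–12%. Keep those permissive calls, but also make strict ones, admitting only molecules whose barcode and UMI appear together under DNMT3A in the Illumina data. Check both against that expected range. Strict calls alone decide which lineages contain the clone. Because strictness discards real molecules, use permissive calls to compare expression within those lineages, confirming that both sets agree in direction.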